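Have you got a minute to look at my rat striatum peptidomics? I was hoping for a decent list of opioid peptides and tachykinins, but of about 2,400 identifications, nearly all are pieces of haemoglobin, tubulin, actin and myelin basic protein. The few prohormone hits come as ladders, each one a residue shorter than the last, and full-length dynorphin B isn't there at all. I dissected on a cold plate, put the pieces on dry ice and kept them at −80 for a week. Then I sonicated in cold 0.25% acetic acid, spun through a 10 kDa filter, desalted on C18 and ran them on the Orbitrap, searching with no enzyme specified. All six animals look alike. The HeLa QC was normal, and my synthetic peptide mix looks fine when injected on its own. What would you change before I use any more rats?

This looks like post-mortem proteolysis. Abundant protein fragments and prohormone ladders are typical, and your QCs argue against the instrument. Freezing only pauses proteases, and dilute acetic acid doesn't reliably stop them on thawing.

I'd change these things, in order:

1. Heat-inactivate the tissue immediately. Use a Stabilizor at 95 °C within a minute or two of decapitation, or focused microwave euthanasia if available and approved. Otherwise, dissect quickly and drop the pieces into water at 95 °C for ten minutes.
2. Cool before acidifying, because hot acid cleaves peptides. Keep the heating water, add acetic acid to 0.25%, sonicate and clear by centrifugation.
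3. Check recovery, since dynorphins can stick to filters and plastic. Take your synthetic mix through the whole preparation, using low-bind tubes and prerinsed filters. If the filter loses it, try 20% methanol in the load, removing it before C18.
4. Search with C-terminal amidation, pyroglutamate, acetylation and methionine oxidation. Without amidation, you'll miss mature tachykinins.

Before using more rats, split any spare frozen tissue, heating half straight from frozen and extracting half as before. Spike both with labelled dynorphin B at homogenisation. Fewer ladders and better spike survival after heating implicate extraction, while ladders in both suggest damage before freezing. Then confirm the new method on one or two animals.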